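A blood sample with few cytokeratin-stained cells seems to contain few tumour cells. Yet directly labelled antibodies that reveal cells rich in this protein miss most of those with little of it. Validation on a bright cell line conceals the loss, whereas a brighter, two-layer stain recovers many dim cells.

A similar misreading arises in malaria parasites, where a drug lets detergent release the cytosol and leave organelles behind. A dose that frees the standard marker can leave another cytosolic protein in the pellet, looking organellar, until more drug is used. Why the proteins differ is unknown.

The mechanisms are unrelated, but in both cases a test adequate for an easy subject turns a difference of degree into one of kind.

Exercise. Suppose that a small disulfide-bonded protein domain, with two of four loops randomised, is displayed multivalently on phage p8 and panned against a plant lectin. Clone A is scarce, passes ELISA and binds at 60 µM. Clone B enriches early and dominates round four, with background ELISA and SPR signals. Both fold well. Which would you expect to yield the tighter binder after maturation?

Solution. ELISA and SPR set a threshold, as the stain and the drug dose do. A clears it, like the bright cell or standard marker. B may fall short while still binding enough to be enriched through many simultaneous contacts. Calling it a mere fast grower could discard the better parent.

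Either might therefore win. Sparse evidence from constrained peptides shows that a clone like B can overtake the measured hit. For this domain, that is only a suspicion, and B's own binding may remain unmeasurable.

Carry both forward. Ask whether soluble A competes with B phage, and pan single-position NNK variants of B, keeping its cysteines, for about two rounds. Real binding should give recovery and preferences that change when lectin is omitted. If so, randomise B's untouched loops separately on p8, with its original loops fixed, before testing about ten improved clones on monovalent p3.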